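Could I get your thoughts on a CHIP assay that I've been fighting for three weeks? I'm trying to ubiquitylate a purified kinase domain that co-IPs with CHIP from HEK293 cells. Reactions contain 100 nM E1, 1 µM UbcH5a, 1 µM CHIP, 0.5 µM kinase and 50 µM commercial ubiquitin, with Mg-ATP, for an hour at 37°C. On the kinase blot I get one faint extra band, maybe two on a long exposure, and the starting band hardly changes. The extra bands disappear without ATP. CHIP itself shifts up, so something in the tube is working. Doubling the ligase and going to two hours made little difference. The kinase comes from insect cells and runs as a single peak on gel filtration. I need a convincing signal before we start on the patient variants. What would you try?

My best bet is that you're missing Hsp70. CHIP mostly ubiquitylates chaperone-bound clients, so your co-IP may be bridged by Hsp70 or Hsp90, and a well-folded kinase gives it little to recognise alone.

Add 2 to 4 µM Hsp70 or Hsc70 and 0.5 µM Hsp40 (DNAJB1 or DNAJA1). Use untagged or N-terminally tagged Hsp70, because CHIP binds its C terminus. Preincubate these with the kinase and 5 mM Mg-ATP for 15 minutes, add the remaining components, and sample at 0, 15 and 60 minutes.

The kinase may also need loosening before Hsp70 will bind. In one experiment, compare reactions with and without chaperones, preincubated at either 30°C or 43°C, cooling before adding the enzymes. Blot for Hsp70 too, since its ubiquitylation is a built-in positive control.

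If Hsp70 is modified but the kinase looks unchanged, check for missed products by transferring the whole gel, including the stack, and trying another antibody. If your ubiquitin is His6-tagged, run untagged alongside it, since the tag can hinder one substrate while sparing another, though it may not matter with CHIP. If the signal is still weak, immunoprecipitate the kinase from HEK293 cells briefly treated with 17-AAG and MG132, and use that as your substrate.

For the variants, choose the mildest condition and an early time point, since heating could hide stability differences. CHIP K30A and H260Q are good controls for chaperone binding and ligase activity, respectively.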